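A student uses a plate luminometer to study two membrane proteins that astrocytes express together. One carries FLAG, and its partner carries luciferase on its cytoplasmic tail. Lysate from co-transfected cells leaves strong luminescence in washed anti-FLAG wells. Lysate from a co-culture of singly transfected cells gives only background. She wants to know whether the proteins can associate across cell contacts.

**Which co-culture should she add first?** She should mix cells expressing FLAG-bait plus untagged partner with cells expressing luciferase-partner, then measure captured light per unit of recovered bait against no-bait, no-luciferase and pooled-lysate controls.

**Why would repeating her original co-culture settle nothing?** The bait might need partner in its own membrane before engaging a neighbour's. Every repeat would omit it. How often this happens is unknown, so she must compare both arrangements.

**Why must luciferase stay out of the bait cells?** Otherwise, complexes within one cell would also produce light.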